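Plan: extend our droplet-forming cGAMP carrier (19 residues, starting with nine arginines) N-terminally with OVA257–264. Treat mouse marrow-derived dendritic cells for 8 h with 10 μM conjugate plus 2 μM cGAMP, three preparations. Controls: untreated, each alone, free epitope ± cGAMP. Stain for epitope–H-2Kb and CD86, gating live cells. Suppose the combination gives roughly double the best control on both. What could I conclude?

I start with what has to happen to the epitope. With SIINFEKL at the N-terminus, its final leucine is joined to the arginines, so that bond must be cut before it fits H-2Kb properly. Could this block presentation? Proteasomes cut readily after leucine, and eight hours allows time for uptake and processing, so I doubt it. Free epitope loads surface H-2Kb directly, which makes it a demanding comparator at an equimolar dose.

Next I wonder whether sticky, arginine-rich material could raise both stains by trapping antibody or damaging cells. The live gate removes most damaged cells, and the conjugate-only control carries the same cationic load. Adding 2 μM cGAMP supplies only about 4 μM of negative charge against at least 90 μM of arginine. It might alter droplet formation, but the extra material would have to survive washing and bind enough antibody to rival two real positive signals. That seems less likely than improved cGAMP delivery, since free cGAMP enters cells poorly. An isotype stain on the combination would check it cheaply.

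I also ask whether the two increases demonstrate two separate delivery benefits. STING activation induces type I interferon, which raises both CD86 and MHC class I, and that could account for a good part of a twofold rise in epitope display. More complexes therefore needn't mean that more antigen reached the cytosol. This limits the mechanism I can claim, although the increased display would still be real.

I would conclude that conjugate plus cGAMP gives roughly twice the surface epitope presentation and CD86 expression of the best controls, consistent with the extended carrier delivering active cGAMP and supplying a presentable epitope. I couldn't yet credit droplets or covalent linkage, or claim better T-cell priming. Original carrier plus free epitope and cGAMP would test the need for linkage, and an OT-I assay would test function.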